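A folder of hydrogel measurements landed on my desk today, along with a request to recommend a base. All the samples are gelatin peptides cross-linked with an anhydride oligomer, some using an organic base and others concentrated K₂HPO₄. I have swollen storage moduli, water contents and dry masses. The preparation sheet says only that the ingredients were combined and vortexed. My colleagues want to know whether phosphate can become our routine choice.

Numbers like these come from gels that begin reacting as soon as oligomer meets peptide and base, so each modulus partly records how uniform the liquid was at that moment. A quick vortex of everything suffices with the organic base. Concentrated phosphate, however, creates a temporary white precipitate with the peptide, and cross-linking during that interval yields a softer, irregular gel. I therefore need to ask what went into the tubes when.

If everything went in together, I will have the phosphate samples remade. The peptide stock should be 1.25 times its intended premix concentration and the phosphate stock 5 times. We combine them 4:1 and mix hard for no less than 30 s, stopping only when all cloudiness has gone. An equal volume of oligomer in DMF comes last, followed by 5 s of vortexing and prompt moulding.

I expect broadly similar properties from the two bases then, with slower setting for phosphate. That expectation has narrow support, so my recommendation will wait for side-by-side measurements on washed gels, with dry masses corrected for salt.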